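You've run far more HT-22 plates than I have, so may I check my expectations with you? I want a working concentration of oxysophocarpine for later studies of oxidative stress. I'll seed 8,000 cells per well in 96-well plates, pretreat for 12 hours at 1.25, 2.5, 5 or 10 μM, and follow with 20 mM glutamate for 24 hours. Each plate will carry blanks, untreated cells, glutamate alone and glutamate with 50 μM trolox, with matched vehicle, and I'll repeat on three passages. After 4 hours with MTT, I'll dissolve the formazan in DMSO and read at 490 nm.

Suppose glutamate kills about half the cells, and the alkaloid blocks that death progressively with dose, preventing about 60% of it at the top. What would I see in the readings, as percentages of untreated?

I'll start with the cells, since the signal begins as their reducing capacity. Glutamate blocks cystine uptake in HT-22, glutathione falls, and the cells die oxidatively. By 24 hours, the dead ones should reduce very little MTT, so the signal comes mainly from survivors. Could the alkaloid remove some of those itself? Pulling an expected 80% down to 70% would take a loss of about an eighth of the signal. That seems unlikely for a matrine-type alkaloid at 10 μM or less, as these generally need much higher concentrations to be cytotoxic. Alkaloid-only wells would confirm this cheaply.

Next I follow the MTT into the cells, where it becomes insoluble formazan. Could something else make that product? Oxysophocarpine is an N-oxide with no obvious strongly reducing group, so I wouldn't expect it to. Trolox might contribute slightly, but that would affect only the positive control. Stressed survivors may reduce somewhat less dye each, which should shift the values modestly without changing their order.

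Then the medium comes off. Floating dead cells leave with it but carry little formazan, while the crystals in attached cells stay if I aspirate gently. DMSO dissolves those, and although 490 nm is below the absorbance peak, it lowers every well's signal proportionally. That factor cancels when I subtract blanks and divide by untreated. Nowhere do I find a loss large or selective enough to hide the rescue.

So I expect untreated cells at 100%, glutamate alone near 50%, and 10 μM oxysophocarpine near 80%, because preventing 60% of a 50-point loss restores 30 points. The lower doses should climb between those values, perhaps roughly 55%, 62% and 70%, though your supposition doesn't fix the curve's shape. Trolox should be roughly 85–100%. I would carry 10 μM forward as the best concentration tested.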